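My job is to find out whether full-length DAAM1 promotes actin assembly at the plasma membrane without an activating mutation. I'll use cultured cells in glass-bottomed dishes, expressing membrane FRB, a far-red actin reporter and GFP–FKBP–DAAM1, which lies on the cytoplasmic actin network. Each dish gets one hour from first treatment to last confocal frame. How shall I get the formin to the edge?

Most people would raise the toxicity of day-long rapamycin treatment, but my dishes will be finished in an hour.

I'm more concerned that the answer depends on a change of location which the tag merely invites. When cell conditions prevent the move, a protein gets judged in the wrong place. I remember that a chloroplast membrane protein can stall in the organelle's fluid in darkened leaf cells, probably because it needs the proton gradient that light supplies.

For DAAM1, the hindrance appears to be the actin network itself. An hour of rapamycin gives only minor enrichment, so I'd see little new edge actin and might decide, wrongly, that the mutation is necessary.

I need to release it, catch it and then let actin return. After a baseline, I'll add 1 µM rapamycin and 500 nM latrunculin A for about 15–20 minutes. I'll take a frame every minute, because the micron-sized actin nodes that serve as my cue may last only 4–7 minutes. With nodes present and DAAM1 at the membrane, I'll wash three times within three minutes in warm medium with 1 µM rapamycin. Then I'll image immediately, comparing edge regrowth with a dish given the pulse and washes without rapamycin.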